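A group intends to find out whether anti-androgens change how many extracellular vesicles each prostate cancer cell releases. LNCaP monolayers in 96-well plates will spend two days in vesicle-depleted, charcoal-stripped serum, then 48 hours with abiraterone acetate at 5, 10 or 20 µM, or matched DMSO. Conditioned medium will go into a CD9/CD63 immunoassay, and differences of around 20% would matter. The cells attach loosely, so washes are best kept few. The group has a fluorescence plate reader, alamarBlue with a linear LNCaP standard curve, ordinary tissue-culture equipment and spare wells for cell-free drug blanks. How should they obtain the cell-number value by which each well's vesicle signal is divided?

AlamarBlue is attractive here because it needs no washing and already has a linear standard curve. But it measures reducing activity, and the curve converts that to cell number only for cells in the same metabolic state as the standards. Androgen signalling regulates LNCaP metabolism, and abiraterone at these concentrations may also have effects beyond that pathway. Stripped serum lowers androgen input in every well without guaranteeing equal metabolism after treatment. If each treated cell reduced 20% less dye, unchanged vesicle release would appear to rise by 25%, enough to pass for the effect being sought.

Cell-free blanks would reveal the drug reacting with the dye, but could not reveal a change inside the cells. Matched DMSO handles only the solvent. Total protein has a similar weakness because cell size can change, while wash-heavy stains such as crystal violet risk losing loosely attached cells unevenly. Counting every well by haemocytometer is closer to the desired quantity, but is laborious and noisy at this scale.

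DNA is a steadier proxy and suits the plate reader. Its amount per cell does vary through the cell cycle, although two days in stripped serum should already have pushed most cells towards G1, limiting any further shift. That leaves a smaller risk than the metabolic one, but still one worth bounding when 20% matters.

The group should gently collect the conditioned medium, freeze the plate without washing, and measure each well with a lysis-based fluorescent DNA assay, calibrated against known LNCaP numbers. In the first experiment, they should also count replicate vehicle and 20 µM wells by haemocytometer, scoring enough cells to resolve a difference of about 10%. If DNA signal per counted cell agrees, they can divide by the DNA-derived number directly. If it differs, they should calibrate each dose against counts and use those corrected numbers.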